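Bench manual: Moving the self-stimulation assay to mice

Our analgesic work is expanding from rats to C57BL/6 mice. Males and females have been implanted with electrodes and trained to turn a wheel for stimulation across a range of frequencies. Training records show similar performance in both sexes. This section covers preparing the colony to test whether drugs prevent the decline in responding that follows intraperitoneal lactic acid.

1. Establish a reference for each mouse. Keep fitted maximal rate and half-maximal frequency within 15% of their means for five sessions, so recovery can be judged later.
2. Pilot acid from low concentrations upward in each sex, because matching performance can conceal unequal sensitivity. Among Fischer 344 rats, females need roughly 1.8% where males need 5.4%. Results elsewhere are mixed, so measure the requirement in mice without borrowing those values or their ratio.
3. Stop escalating at a clear, partial depression. Scant evidence in rats suggests that the male concentration can nearly eliminate female responding, with deficits persisting at least two weeks.
4. Select concentrations that equalize maximal rate before acid minus maximal rate after. This matters most, since a shared concentration can make a weak drug seem to work only in the less affected sex. Matching behavior does not prove equal pain.
5. Check each mouse against its original reference before reuse, because same-day differences miss lasting impairment.
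6. Report drug effects by sex with the acid strength, since differing concentrations are confounded with sex.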